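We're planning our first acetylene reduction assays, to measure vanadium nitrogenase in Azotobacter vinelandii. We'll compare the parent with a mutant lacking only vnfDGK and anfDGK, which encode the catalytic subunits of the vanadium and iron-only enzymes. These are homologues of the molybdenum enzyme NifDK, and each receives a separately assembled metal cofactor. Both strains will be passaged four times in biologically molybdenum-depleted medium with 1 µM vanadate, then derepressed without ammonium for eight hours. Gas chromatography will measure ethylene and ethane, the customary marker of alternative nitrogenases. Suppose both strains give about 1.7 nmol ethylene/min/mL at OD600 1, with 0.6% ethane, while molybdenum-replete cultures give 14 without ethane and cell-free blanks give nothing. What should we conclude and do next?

An ethylene peak records acetylene reduction by anything in the culture. Assigning it to vanadium nitrogenase requires that it depend on VnfDGK, yet removing that protein changes neither the rate nor the ethane fraction.

Contaminated acetylene would appear in the blanks, so it does not explain the signal. A faulty deletion is possible, but nothing independently suggests one, and the mutant retains an obvious catalyst in NifDK. Residual molybdenum could sustain ordinary NifDK at about 12% of the replete rate. However, replete cultures make no ethane despite eight times the activity, when the same fraction would be easy to see. Simply having less of the same enzyme therefore fits poorly, although altered electron supply could change its products somewhat.

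Ethane formation depends on the cofactor as well as the protein around it, and these can vary separately. The deletions leave cofactor assembly intact, including NifB and VnfEN. With vanadate present and molybdenum scarce, the mutant can still make the iron-vanadium cofactor, whose usual recipient is gone. Any NifDK being expressed offers a homologous, potentially empty site. Such a hybrid would be expected to reduce acetylene slowly and release some ethane. Molybdenum starvation normally lowers nif expression in this organism, but need not abolish it.

From general knowledge of the enzyme, authentic vanadium nitrogenase gives ethane at a few percent of ethylene. A value of 0.6% could fit hybrid NifDK mixed with some molybdenum-loaded enzyme. The parent might contain the same mixture, or use VnfDGK while the mutant compensates. Subtracting one strain from the other would thus not establish that the parent lacks vanadium nitrogenase activity.

The firm conclusion is that these readings, ethane included, cannot be assigned to VnfDGK. NifDK carrying the vanadium cofactor is the leading explanation, though unproven. The next step is to delete nifDK in both backgrounds and repeat the same assay. Loss of both gases in the triple mutant would identify NifDK as their source, and activity above that baseline in the strain lacking only nifDK would measure the alternative enzyme.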